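This entry is for setting up PEG-mediated protoplast transformation in *Ilyonectria* or another filamentous fungus without a working protocol. In *I. vredehoekensis* and *I. robusta*, the usual sorbitol or sucrose STC (sugar, Tris and calcium buffer) gives almost no transformants at 200 g/L sugar. Mannitol at the same weight gives roughly 10–40 per 10 µg of plasmid with 40% PEG4000, but it too gives almost none with 20% or 60% PEG. Regeneration is a misleading guide: *I. vredehoekensis* regenerates several times better on sucrose than on mannitol.

The advantage over sorbitol probably comes from the sugar itself rather than osmotic strength, since sorbitol fails at the same nominal molarity, but the step affected is unknown. Mannitol might protect protoplasts during PEG treatment. Alternatively, it might benefit from matching the recovery medium or from partly crystallizing in cold PEG, and sucrose might fail merely through having half the molarity.

For these two species, make STC with 200 g mannitol, 7.352 g CaCl₂·2H₂O and 50 mL of 1 M Tris-Cl (pH 8.0), brought to 1 L with water. Warm it if needed to dissolve the mannitol, and watch for crystals. Prepare 40% PEG4000 in this same buffer.

Release protoplasts from 72-hour mycelium with 20 mg/mL driselase and 10 mg/mL lysing enzyme in NaCl osmoticum at 30 °C, allowing 2 hours for *I. robusta* or 3 for *I. vredehoekensis*. One way to transform them is to mix 10 µg plasmid with 200 µL protoplasts at 2 × 10⁷/mL in STC. Hold on ice for 30 minutes, slowly add 1 mL PEG solution, and hold on ice for another 30 minutes. Recover overnight at 20 °C in 5 mL TB3 (3 g yeast extract, 3 g acid-hydrolyzed casein and 220 g mannitol per litre). For hygromycin B selection, embed in 20 mL TB3 containing 9 g/L agar and 10 µg/mL antibiotic, then subculture on potato dextrose agar at 25 µg/mL.

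Mannitol's advantage is established for one isolate of each species, with recovery in mannitol TB3. Other fungi, including several *Fusarium* species and *Alternaria alternata*, can transform well in sorbitol or sucrose.

For another fungus, split one protoplast batch among the three sugars at equal molarity with 40% PEG4000, including a no-DNA control. Plate each on both mannitol and sucrose TB3, and choose by transformant count. If all fail, check protoplast survival and vary the PEG concentration.

Keep a buffer that already works. Otherwise, default to mannitol with 40% PEG4000 for *Ilyonectria*, and compare sugars before committing for other genera.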